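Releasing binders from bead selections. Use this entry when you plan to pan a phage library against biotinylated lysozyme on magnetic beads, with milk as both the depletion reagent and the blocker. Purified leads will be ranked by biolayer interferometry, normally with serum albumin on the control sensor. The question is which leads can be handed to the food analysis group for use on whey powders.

1. Add sensors carrying bovine α-lactalbumin, milk's lysozyme homologue, even when milk background is low. Serum albumin cannot reveal binding to it.
2. Match its calcium state and folding to the reconstituted powders, because recognition may depend on form.
3. Titrate every lead against all three proteins and compare affinities. Despite milk depletion, binders on one oligomer-prone scaffold can bind immobilised, calcium-depleted α-lactalbumin about as tightly as lysozyme, so treat this as a risk for bead selections too.
4. Release only leads that prefer lysozyme strongly enough for the α-lactalbumin levels in whey.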